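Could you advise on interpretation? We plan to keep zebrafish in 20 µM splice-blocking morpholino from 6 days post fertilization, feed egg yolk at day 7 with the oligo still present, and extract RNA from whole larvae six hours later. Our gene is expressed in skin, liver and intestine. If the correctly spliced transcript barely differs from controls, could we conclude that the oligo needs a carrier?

Look at how much of your sample could have received the treatment. When a reagent enters through one cell type's drinking activity, its effect stays in that minority, and an average over everything can hide it.

Your recipients are the pinocytic enterocytes of the mid-intestine. Transcript from skin, liver and the remaining gut will swamp any fall in them. A flat result would therefore say little about delivery, and you might discard a working method.

Ordinary morpholino does get into those enterocytes, and enough avoids endosomal trapping to give partial, functionally useful knockdown. Keep your schedule of 20 µM for 24 hours before the meal and throughout it, with no carrier or gavage, and change the sampling. Use fluorescein-tagged versions of both the blocker and its control. Pool 50–100 dissected intestines per group, dissociate them, sort the fluorescein-positive cells, and run quantitative RT-PCR on those. That will tell you how much knockdown your particular oligo achieves. Then score any effect on the meal response within the same segment.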